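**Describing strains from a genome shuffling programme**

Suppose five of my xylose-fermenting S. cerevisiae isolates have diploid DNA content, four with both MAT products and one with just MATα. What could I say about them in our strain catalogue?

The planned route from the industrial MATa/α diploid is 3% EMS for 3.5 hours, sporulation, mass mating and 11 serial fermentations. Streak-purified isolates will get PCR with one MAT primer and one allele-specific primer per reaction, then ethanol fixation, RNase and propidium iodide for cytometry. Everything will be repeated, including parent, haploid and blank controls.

MAT PCR shows which mating-type alleles are present, while propidium iodide measures total DNA, so together they separate MATα haploids from diploids carrying only MATα. Could EMS have hidden MATa by mutating a primer site? Even at roughly a thousand mutations per 12 Mb genome, the chance of hitting the few bases critical for priming is only around one in a thousand. Loss of heterozygosity or genome doubling in a MATα spore is far likelier.

With the repeats and controls agreeing, catalogue four as xylose-fermenting MATa/α diploids and the fifth as a xylose-fermenting diploid, inferred MATα/α, recording the methods. The four should be non-maters, and the fifth should mate with MATa strains.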